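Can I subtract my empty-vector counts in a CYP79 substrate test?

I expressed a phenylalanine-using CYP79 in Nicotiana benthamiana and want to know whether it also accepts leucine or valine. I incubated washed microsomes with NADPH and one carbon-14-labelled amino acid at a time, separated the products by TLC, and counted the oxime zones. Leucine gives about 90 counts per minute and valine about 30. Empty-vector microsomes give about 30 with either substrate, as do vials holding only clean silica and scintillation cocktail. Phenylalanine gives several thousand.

Yes, subtract them in the normal way.

The time to hesitate is when the control signal is something the host makes. Leaves expressing downstream glucosinolate genes, for example, produce a little glucosinolate of their own, and an active CYP79 can suppress it. In that setting, a sample matching its control can still contain real enzyme product, so you would show unsubtracted values and add an active enzyme with another specificity.

Your clean silica vials read the same as your empty-vector samples. Those 30 counts are therefore counting background, from sources such as ambient radiation and detector noise. Expressing an enzyme cannot switch them off, and you do not need an unrelated CYP79 to prove it.

1. Count replicate reactions and empty-vector controls with the same cocktail, energy window and counting time. At these low rates, count for long enough to be precise. Accumulating 1,000 counts gives about 3% counting error.

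2. Take the sample mean minus the control mean. You get about 60 net counts per minute for leucine and about zero for valine.

3. Put a confidence interval on each difference using independent microsome preparations, and establish a detection limit from the scatter of the blanks.

4. Divide net counts per minute by counting efficiency to obtain disintegrations per minute. Convert to moles using the specific activity of the label retained in the oxime, correct for recovery and the fraction spotted, and divide by incubation time and protein amount. Make sure the reaction is still linear at that time.

5. Report leucine as a minor substrate under these conditions if its excess is significant and the product matches an authentic oxime standard. Report valine activity as below your detection limit. The strong phenylalanine signal shows that the preparation was working.

Include the substrate concentrations when you write this up. The assay tells you what the enzyme can accept in microsomes, and its role in the source plant needs separate evidence.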